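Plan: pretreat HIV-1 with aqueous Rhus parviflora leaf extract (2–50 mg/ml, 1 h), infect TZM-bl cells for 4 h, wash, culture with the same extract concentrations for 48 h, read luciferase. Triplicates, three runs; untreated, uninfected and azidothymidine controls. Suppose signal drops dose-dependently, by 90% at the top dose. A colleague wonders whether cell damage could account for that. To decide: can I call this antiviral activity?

Luciferase output from TZM-bl cells depends on infection, but also on how many cells remain, how well they make protein and whether the enzyme works. The extract can affect all of these.

Cell damage is the main concern. The wash removes the inoculum, but extract is then restored for 48 hours at up to 50 mg/ml, or 5% by weight per volume. That is a very large exposure for a crude leaf preparation. Rhus leaves are rich in tannins and other polyphenols, which bind membrane and serum proteins and can generate peroxide in culture medium. At this loading, acidity and osmolality may also shift, and injured cells can detach and be lost during handling. Explaining the whole result requires a 90% loss of reporter-producing capacity, which is entirely plausible here and would also be dose-dependent.

Residual extract could additionally inhibit luciferase or absorb its light. This is probably secondary if the cells are washed before lysis, but could be substantial if reagent is added directly to coloured medium. The untreated, uninfected and azidothymidine controls reveal neither effect, because none contains extract.

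The drop cannot yet be called antiviral activity, and toxicity probably contributes heavily at the top dose. Uninfected cells should receive the same doses and schedule, with viability measured by cell counts or dye exclusion, since polyphenols can reduce MTT and resazurin directly. Extract should also be tested on cells expressing luciferase constitutively, and the dose range extended into micrograms per millilitre. An antiviral claim is justified only if infection falls at concentrations that spare both viability and the control reporter, ideally with a tenfold or greater gap between the half-maximal toxic and inhibitory concentrations.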